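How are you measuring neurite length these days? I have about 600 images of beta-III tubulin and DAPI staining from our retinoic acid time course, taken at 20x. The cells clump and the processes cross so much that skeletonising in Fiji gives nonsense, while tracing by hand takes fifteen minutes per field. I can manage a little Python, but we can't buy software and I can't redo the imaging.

I'd measure total neurite length per field and divide by the number of nuclei. Crossings barely affect that total, and you avoid assigning processes to cells, which is rarely reliable in clumps. CellProfiler is free and will batch all 600 images.

Segment nuclei from DAPI, using StarDist or Cellpose if they touch. Make a cell body mask by opening the thresholded tubulin image with a disc wider than the neurites, then dilate it a few pixels. Separately, enhance the original tubulin image with the tubeness option in EnhanceOrSuppressFeatures, threshold and skeletonise it, then remove everything inside the body mask. Skeletonised cell bodies are probably much of your current nonsense. Discard isolated fragments under about 10 µm. In Python, scikit-image's Sato filter with sigmas of 1 to 3 pixels, followed by skan for lengths, does the same job.

Tune on a dozen images spanning the time course, then freeze the settings and save overlays. Check against ten other fields traced blind in Fiji's SNT, looking particularly for error that grows with time, since bundled neurites get undercounted. Average fields within wells and use independent experiments as your replicates.

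If uneven staining defeats thresholding, train ilastik to recognise neurites, bodies and background. Failing that, overlay a fixed grid and count neurite intersections, which is proportional to length and takes a couple of minutes per field.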